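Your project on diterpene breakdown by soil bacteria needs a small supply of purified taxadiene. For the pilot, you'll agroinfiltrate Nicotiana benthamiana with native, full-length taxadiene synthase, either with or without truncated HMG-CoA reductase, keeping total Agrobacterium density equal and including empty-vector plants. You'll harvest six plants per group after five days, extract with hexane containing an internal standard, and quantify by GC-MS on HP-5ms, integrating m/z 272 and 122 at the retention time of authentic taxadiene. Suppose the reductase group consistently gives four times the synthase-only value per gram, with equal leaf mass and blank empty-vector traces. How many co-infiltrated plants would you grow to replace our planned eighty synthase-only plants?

Dividing eighty by four gives twenty plants. That calculation assumes that leaf mass and recovery are comparable, that the gain persists at scale, and that the extra signal is taxadiene.

Equal leaf mass and the internal standard address the first assumption. Equal Agrobacterium density rules out a heavier inoculum, and consistency across six plants makes chance an unlikely explanation for so large an effect.

The identity of the extra signal is less secure. Full-length taxadiene synthase carries a transit peptide and works in plastids, where its substrate comes mainly from the MEP pathway. Truncated HMG-CoA reductase boosts the cytosolic mevalonate pathway. Precursor exchange or some synthase remaining in the cytosol could produce a real gain, but a fourfold increase is not what this pairing would ordinarily predict.

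The reductase could instead increase host terpenoids. Surplus cytosolic precursors could feed diterpene alcohols such as geranyllinalool or geranylgeraniol, which extract into hexane and can lose water in the injector or ion source to give m/z 272. Terpenoid fragmentation can also contribute at m/z 122. If such a compound coeluted with taxadiene, it would inflate the peak reproducibly, and only in plants receiving the reductase. Blank empty-vector traces cannot exclude this because those plants lack the increased flux too. Coelution is conjectural, and an interferent would be unlikely to reproduce taxadiene's dominant 122 ion in the right proportion, but no ion ratio or spectral match has been reported. If the gain were entirely interference, twenty plants would supply only a quarter of the required material.

The existing extracts should therefore be run in full scan, comparing the spectrum and 122/272 ratio across the peak with authentic taxadiene. A clean match would justify about twenty co-infiltrated plants. A mismatch would require separating the peak and recalculating the yield. Until that quick check is done, the risk of a substantial shortfall is enough to keep the plan at eighty.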